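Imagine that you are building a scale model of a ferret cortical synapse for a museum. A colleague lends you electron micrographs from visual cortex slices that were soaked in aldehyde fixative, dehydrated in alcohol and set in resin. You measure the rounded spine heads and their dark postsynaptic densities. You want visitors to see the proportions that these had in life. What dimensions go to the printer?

Think of a coin stuck to a deflating balloon. Processing can shrink the head while the density keeps its size, so copying the micrographs, at any magnification, preserves the wrong proportions. Each part needs its own factor. Begin by multiplying head diameter by 1.22, which means volume by about 1.81, and leave the density alone.

Those numbers come from mice, and laboratories differ on the effect. To check them, high-pressure freeze tissue from the same ferrets that supply a fixed batch, then compare heads with heads and densities with densities.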